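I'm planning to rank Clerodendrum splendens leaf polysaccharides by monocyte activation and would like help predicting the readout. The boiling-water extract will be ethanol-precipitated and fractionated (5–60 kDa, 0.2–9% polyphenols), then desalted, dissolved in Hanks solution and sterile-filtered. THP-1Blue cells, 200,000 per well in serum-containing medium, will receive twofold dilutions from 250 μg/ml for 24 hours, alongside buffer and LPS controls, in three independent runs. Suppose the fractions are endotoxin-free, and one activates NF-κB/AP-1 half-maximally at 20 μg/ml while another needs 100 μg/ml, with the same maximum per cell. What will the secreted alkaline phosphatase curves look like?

The reporter signal depends on how strongly each cell is activated, how many cells keep secreting, and whether the enzyme is measured faithfully. Toxicity could flatten or bend the top of a curve, but erasing a fivefold potency difference would require substantial cell loss near the half-maximal doses. Water-soluble leaf polysaccharides are generally well tolerated at these levels, and desalting and dissolving in Hanks solution leave little ethanol or osmotic stress. Even at 9%, polyphenols reach only about 2 μg/ml at a dose of 20 μg/ml and 23 μg/ml at the top dose, with serum protein binding much of that. Any damage should be small and confined to the highest wells.

The fractions could also affect the phosphatase assay directly, since polyphenols add colour and bind proteins, while acidic polysaccharides can bind the metal ions the enzyme needs. However, the medium supplies excess protein and divalent cations, and the supernatant is usually diluted about tenfold into detection reagent and read near 630–650 nm, where brown pigments absorb weakly. Boiling should have inactivated plant phosphatases. Serum phosphatase adds a background shared with the buffer control, so none of these should reorder the fractions.

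The curves should therefore be two rising sigmoids on a log-dose axis, with midpoints near 20 and 100 μg/ml, separated by about 2.3 twofold dilutions and heading towards the same plateau. Assuming a Hill slope of one, the stronger fraction gives roughly 61%, 76%, 86% and 93% of the maximum above background at 31, 63, 125 and 250 μg/ml, while the weaker gives roughly 24%, 38%, 56% and 71%. The weaker curve will still be climbing at the top dose, which should not be mistaken for a lower maximum. With absorbance read in the linear range, a fit with a shared plateau should recover the correct ranking and about a fivefold difference.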